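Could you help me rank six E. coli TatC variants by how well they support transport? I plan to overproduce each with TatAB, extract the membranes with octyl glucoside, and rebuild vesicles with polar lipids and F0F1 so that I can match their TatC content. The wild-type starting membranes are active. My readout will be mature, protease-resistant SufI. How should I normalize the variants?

First restore the glycolipid MPIase, or even wild type will probably look dead. Octyl glucoside is fine, but too little MPIase survives reconstitution, even from active membranes. Fuse each preparation 4:1 by phospholipid with liposomes containing 25% each of purified MPIase and dioleoylglycerol, using three freeze-thaw-sonication cycles, to reach about 5% each.

Count protease-protected precursor as well as mature SufI, since the signal may stay attached. Confirm that wild type exceeds a control fused with dioleoylglycerol-only liposomes. Then divide each variant's loading-corrected protected/input ratio by the wild-type ratio at matched TatC content.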